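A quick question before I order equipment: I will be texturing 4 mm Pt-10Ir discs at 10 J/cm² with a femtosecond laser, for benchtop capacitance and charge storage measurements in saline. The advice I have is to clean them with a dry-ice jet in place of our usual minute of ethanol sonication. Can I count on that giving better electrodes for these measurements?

Yes. For that alloy and fluence, the jet leaves higher capacitance and generally higher charge storage than sonication, with much the same shape stability in short-term cycling. Your usual minute in the bath breaks out lengths of texture up to about 10 µm, even though the discs still look well textured. Expect smaller losses with the jet, up to about 4 µm, and charge storage generally below that of uncleaned discs. Set the CO₂-snow nozzle about 30° to the stage, lase in segments, and spray each as you finish it.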